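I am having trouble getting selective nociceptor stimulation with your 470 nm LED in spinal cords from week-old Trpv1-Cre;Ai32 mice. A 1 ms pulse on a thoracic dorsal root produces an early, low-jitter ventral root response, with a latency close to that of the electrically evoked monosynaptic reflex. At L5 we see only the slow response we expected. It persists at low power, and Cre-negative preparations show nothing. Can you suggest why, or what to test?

The likeliest explanation is that your light is activating ChR2-expressing Ia afferents. Trpv1-Cre permanently marks cells that expressed it before birth, including some proprioceptors that supply back muscles and contact median motor column neurons. Back proprioceptors are common in thoracic roots and sparse at limb levels. That would explain the difference between thoracic roots and L5, and dimming the LED won't separate the populations. The silent Cre-negatives argue against a light artefact or heating.

- Stain thoracic and L5 DRGs for parvalbumin and EYFP, and look for EYFP/VGLUT1 terminals on ChAT-positive neurons in the median motor column. Overlap mainly at thoracic levels, with the lumbar lateral column clear, would support this explanation.
- For a quick test on the rig, shield the cord and move a small spot distally along the root. Then cut the root between the spot and the cord. A surviving response means stray light is exciting something central, so improve the masking.
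- Record the light-evoked dorsal root volley and compare it with the lowest-threshold electrical volley. Similar conduction velocities would implicate large afferents. Allow a millisecond or more for ChR2 activation.

If Ia afferents are confirmed, L5 is the better choice, but check its staining, since lumbar roots can carry a few labelled back proprioceptors without giving an obvious early response. Alternatively, restrict expression using postnatal Cre-dependent AAV, which needs validation and probably older animals. At thoracic levels, stimulating a purely cutaneous nerve in an attached preparation avoids spindle afferents. Don't treat the late thoracic response as purely nociceptive, since proprioceptors also recruit polysynaptic pathways.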